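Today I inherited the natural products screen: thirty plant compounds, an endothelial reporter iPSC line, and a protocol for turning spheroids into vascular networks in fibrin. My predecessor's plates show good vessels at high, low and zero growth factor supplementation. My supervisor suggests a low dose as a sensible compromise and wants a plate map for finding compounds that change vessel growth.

Would a low dose buy me sensitivity? I doubt it, since vessels grow even at zero. What VEGF and FGF2 mostly change is whether networks sprout outward or start within the spheroids. A compound might erase vessels in one setting and leave them standing in the other, and I can't trust a compromise to reveal that.

So my map gives each compound basal wells and wells with 50 ng/mL VEGF plus 20 ng/mL FGF2. Each set gets its own vehicle comparison, and I'll follow up anything that scores in either.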